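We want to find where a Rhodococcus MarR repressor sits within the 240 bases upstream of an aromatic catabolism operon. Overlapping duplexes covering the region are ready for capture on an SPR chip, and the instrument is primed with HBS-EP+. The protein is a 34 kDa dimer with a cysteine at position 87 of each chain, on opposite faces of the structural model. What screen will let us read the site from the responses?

The response is proportional to the number of occupied probes multiplied by the mass bound to each. For one dimer per probe, the ceiling is:

Rmax = captured DNA response × (34 kDa/probe mass in kDa) × 0.78.

If a fraction f of probes each holds n dimers, then 100 × response/Rmax is about 100 × f × n. The response reports occupancy only when n is one.

Cysteines too distant to pair within a dimer can still bridge separate dimers, and HBS-EP+ contains nothing to prevent this. As n grows, even nonspecific contacts can give strong signals on every duplex. It follows that you should **add fresh 1 mM DTT to running and dilution buffers from the first screen**. Reductant carried over from purification is not dependable.

Next, f = C/(C + KD), so a weak site stays mostly empty at low concentration C. Inject 10, 100 and 1,000 nM, include unrelated DNA, and normalize late, reference-subtracted responses. Truncate and align the positives.

Should everything bind, test oxidation before trying dilution, salt or competitor. The multimer explanation is inferred from one protein, so compare reduced, untreated and peroxide-treated samples by mass photometry.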